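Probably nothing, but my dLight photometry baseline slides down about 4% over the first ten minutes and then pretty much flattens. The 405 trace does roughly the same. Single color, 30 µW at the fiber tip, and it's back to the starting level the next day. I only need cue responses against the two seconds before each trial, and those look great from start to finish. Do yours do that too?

Yes, that's normal for dLight photometry, and nothing you describe needs fixing. A drop of a few percent that appears in both channels and then levels off is typical of mild bleaching, much of it autofluorescence from the patch cord and tissue, sometimes with a little LED warm-up. Your 30 µW is a sensible power, and the overnight recovery suggests you aren't losing signal cumulatively.

Your analysis already takes care of it. A 4% decline over ten minutes averages about 0.013% across two seconds, so each trial's own baseline removes practically all of the drift. Keep your settings and carry on recording.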